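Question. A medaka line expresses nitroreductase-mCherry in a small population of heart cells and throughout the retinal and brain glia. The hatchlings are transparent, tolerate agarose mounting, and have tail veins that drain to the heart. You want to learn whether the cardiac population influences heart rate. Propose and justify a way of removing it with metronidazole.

Model answer. Target and bystanders are both vulnerable, so any discrimination must come from exposure. A substance supplied everywhere offers little, whereas one released into a stream can act on the first tissue it meets and be too dilute to act farther on.

Immersion would put the brain at risk, and a neural effect on rate could pass for a cardiac one. The circulation offers a way to reach the heart first.

Try caudal vein injection. In larval zebrafish it can deplete heart cells without detectably affecting retinal cells bearing the same transgene, probably through first-pass exposure. Neither whole-body dilution nor penetration of nervous tissue rules it out, but in medaka it needs testing. Titrate against injected vehicle, measuring mCherry in heart, retina and brain. Adopt the lowest dose that depletes the heart, provided that confidence intervals exclude unacceptable loss elsewhere, and verify any rate change by controlled laser ablation.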